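Dear student,

Iodine coupling is meant to join a thiourea to an amine, making a guanidine. When that amine is secondary, though, the base tetramethylpiperidine competes with it for the reactive intermediate. An ingredient included only to help ends up reducing the yield.

Something similar happens when fungicides are tested on succinate dehydrogenase. Quinone, added to carry electrons in the assay, occupies the enzyme pocket that the fungicide needs, so inhibition looks feeble. Both helpers claim something that the principal reagent cannot do without. Now consider your plan.

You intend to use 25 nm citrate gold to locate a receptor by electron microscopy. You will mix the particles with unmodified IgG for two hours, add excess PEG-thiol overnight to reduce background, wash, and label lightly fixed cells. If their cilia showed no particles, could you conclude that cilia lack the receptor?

Your helper also binds the very thing your principal reagent needs, and an excess given hours to act can take it over. PEG-thiol may claim the gold as the base claims the intermediate. Cilia rich in receptor would then look empty.

So you couldn't conclude that yet. Adsorbed antibody can disappear below detection during backfilling and washing, probably displaced despite arriving first. Not every lab finds this, so check. The chemist can swap bases and the enzymologist can omit quinone, but you want the PEG, so strengthen the antibody's hold. React it overnight with 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate, at 2.5 linkers per IgG, pH 8.6 and 4 °C. Offer ten IgGs per particle, expecting about five to stay. Measure the protein stripped from washed particles, with and without linker, and confirm labelling on cells known to carry the receptor.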